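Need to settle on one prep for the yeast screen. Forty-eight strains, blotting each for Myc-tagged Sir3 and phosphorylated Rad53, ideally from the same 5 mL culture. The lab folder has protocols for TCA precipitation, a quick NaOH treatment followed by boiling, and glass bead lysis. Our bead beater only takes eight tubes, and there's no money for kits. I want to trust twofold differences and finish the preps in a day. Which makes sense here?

Use TCA. It stops phosphatases and proteases immediately, preserves the Rad53 mobility shift and recovers chromatin-bound Sir3 in the same extract. NaOH is quicker and would suit Sir3 alone, but I'd only trust it for Rad53 after a comparison with TCA. Native bead lysis gives phosphatases the most opportunity.

You can bypass the bead beater by vortexing. Harvest equal amounts of log-phase cells, about 4 OD600 units, resuspend immediately in 1 mL of cold 20% TCA, pellet and freeze. Add 200 µL of 20% TCA and an equal volume of glass beads, then vortex for 5 to 10 minutes in the cold room on a multitube holder. Without a holder, six bead beater batches at three 45-second bursts each should still take only about an hour.

Collect the liquid, rinse the beads with 400 µL of 5% TCA, pool and spin at 3,000 g for 10 minutes. Remove all the supernatant and resuspend in 100 µL of 2x Laemmli buffer plus 50 µL of 1 M Tris base, adding more Tris if it stays yellow. Resuspend thoroughly, since clumps cause uneven recovery. Boil for five minutes, clear and load about 10 µL. Two rounds of 24 fit into a day.

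Run separate 7.5 or 8% gels for the two targets, because shifted Rad53 can run close to tagged Sir3. Include the same wild-type reference on every gel, plus a Rad53 positive control treated with 0.03% MMS for 90 minutes. Normalize Sir3 to total protein, and score Rad53 as the shifted fraction of its total signal.

To trust twofold differences, check linearity with a twofold dilution series and confirm hits in three independent cultures.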